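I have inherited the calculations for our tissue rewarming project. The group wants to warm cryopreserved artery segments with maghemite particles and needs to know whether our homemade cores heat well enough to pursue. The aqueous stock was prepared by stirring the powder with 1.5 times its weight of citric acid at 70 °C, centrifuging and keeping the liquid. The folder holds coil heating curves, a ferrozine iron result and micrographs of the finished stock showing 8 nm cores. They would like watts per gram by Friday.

A ferrozine number comes from digesting everything in the tube, whereas a heating curve comes almost entirely from intact magnetic cores. That matters for this recipe. Hot citric acid eats into maghemite, and the resulting complexes and tiny paramagnetic fragments stay in the very liquid we kept. If they hold half the iron, which is plausible, I would make our cores look half as good as they are. I have too little basis to assume a half, so I need to weigh the surviving cores magnetically.

My first job is to book the magnetometer. I will seal up a measured aliquot of the actual stock, freeze it at 250 K and sweep to about 5 T. Once the diamagnetism of the cup and water is removed, I can extend the straight high-field portion back to zero field. That gives the spontaneous moment m₀ and leaves out the paramagnetic contribution.

Then c = m₀/(σ × aliquot volume), with SI inputs giving a number equal to mg/mL of oxide. For bare cores of our size, I will take the specific magnetization σ as 50 A·m²/kg. The handbook bulk figure would flatter us. My answer is proportional to σ, so its uncertainty goes into the error bar.

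From the coil data I need P = sample heat capacity × dT/dt, corrected for blank heating and heat loss. I will divide P by c times the heated volume, converting that mass to grams.

How will I know it is right? The ferrozine result lets me calculate F = 0.70c/(total iron concentration), the share of iron that is magnetic. Our powder dispersed without citrate should come out near one, or else I must recheck σ and the calibrations. If the stock comes out low, I should also see a rising high-field line and a field-cooled curve that turns upward at low temperature.

Friday's summary will state σ, F, amplitude and frequency. I will also give heating per total iron, since that describes the dose the arteries receive.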